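A microscopist sizing gel pores naturally assumes that the nearest fluorescent matrix is a wall. Yet loose droplets of matrix can sit inside a pore, and software that measures to them makes it too small.

A histologist likewise takes round holes in a bone graft for fat cells, although some contain no fat and are probably leftover implantation gel. Both observers have named something from an outline that other things can produce.

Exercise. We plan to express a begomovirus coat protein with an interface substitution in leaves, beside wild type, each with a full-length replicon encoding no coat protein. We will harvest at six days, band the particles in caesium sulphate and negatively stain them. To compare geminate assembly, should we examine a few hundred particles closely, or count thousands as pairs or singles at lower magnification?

Solution. The larger count relies on silhouette, so it admits anything with two lobes. Here the counterpart of the droplet or gel pocket is the "double", two separate isometric shells lying together. With full-length DNA, a protein unable to build the geminate interface can make abundant doubles that band like wild type. A wholly defective mutant could therefore pass as normal.

Choose close examination. A stain can identify fat, but doubles and geminates have the same ingredients, so the junction must decide. Set criteria on wild-type images and score blind. Record doubles, singles and ambiguous particles separately, and count a pair as geminate only when a straight dividing line crosses its full width.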